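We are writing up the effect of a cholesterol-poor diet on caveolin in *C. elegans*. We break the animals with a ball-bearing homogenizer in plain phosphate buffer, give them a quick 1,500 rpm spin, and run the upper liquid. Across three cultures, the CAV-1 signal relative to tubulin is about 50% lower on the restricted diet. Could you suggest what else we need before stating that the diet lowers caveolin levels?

You need to measure what you discarded. Your detergent-free spin can sediment much of a membrane protein, and diet could change that share enough to halve the supernatant band without any loss.

For both diets, dissolve whole worms by boiling in SDS buffer and blot them without spinning. Alongside, run equal volumes of your usual supernatant (S) and its pellet (P), resuspended to the supernatant's volume. Compare P/(P + S) between diets. Claim lower caveolin only if the uncleared signal falls. If it holds while the pelleted share rises, report redistribution.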